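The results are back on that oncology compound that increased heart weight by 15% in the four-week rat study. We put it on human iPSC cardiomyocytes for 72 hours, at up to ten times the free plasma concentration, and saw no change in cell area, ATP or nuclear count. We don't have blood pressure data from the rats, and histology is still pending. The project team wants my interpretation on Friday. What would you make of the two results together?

The two results leave both direct and indirect effects open. The cell result argues against overt cytotoxicity but says little about hypertrophy, because iPSC cardiomyocytes can turn on hypertrophic genes without gaining area, even with endothelin-1.

Before calling it negative, run NPPA and NPPB qPCR after 24 hours of serum-free treatment, with vehicle, 100 nM endothelin-1 and a moderate control such as 10 nM bryostatin-1. Both positive controls must respond for a negative to count. ProBNP staining is no substitute, since it can miss moderate responses. Raised transcripts would suggest direct signaling, without proving growth.

Increased pressure or volume load is still my leading explanation in the rats. Hypertension comes first, especially if it inhibits VEGF signaling, followed by fluid retention or anemia. The extra weight could also be edema, fibrosis or inflammation. A direct effect could also depend on a metabolite, a species difference or longer exposure.

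Before Friday, check whether the 15% is absolute or relative to body weight, because weight loss alone can inflate the ratio. Heart weight relative to brain weight should settle that. Also pull the hematocrit, lung weights and dose response, and ask for the heart slides to be prioritized. Thickened walls would favor pressure load or direct growth, while enlarged chambers would suggest volume load or dysfunction.

I'd tell the team: "The heart weight increase remains unexplained. We saw no overt toxicity in human cardiomyocytes over 72 hours. A hemodynamic cause is plausible but untested, and cell area alone can't exclude direct hypertrophy." Then propose the qPCR, plus repeat-dose rat telemetry with echocardiography, troponin and NT-proANP. If loading is normal and histology confirms hypertrophy, test the parent and major metabolites for longer in rat and human cardiomyocytes.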